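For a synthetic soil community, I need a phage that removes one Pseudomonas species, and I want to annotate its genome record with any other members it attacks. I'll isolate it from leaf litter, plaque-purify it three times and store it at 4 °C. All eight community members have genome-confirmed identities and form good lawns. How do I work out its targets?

Best answer: Misidentified hosts would normally be the first concern, but their genomes settle that.

The weaker link is crediting one ingredient with everything that a preparation does. Selection steps can carry a passenger along, and its effects then acquire the main ingredient's name. Here a second phage could attack other community members, making your chosen one look less selective than it is. You might reject a perfectly suitable tool.

Even three plaque purifications can leave two unrelated phages, possibly through prophage release or clumping, so lawn tests initially give the stock's targets. Assemble that stock's reads de novo, inspect every well-covered contig, and look for multiple particle sizes by electron microscopy. If two types turn up, relative tape measure gene lengths can provisionally link genomes to clearly different tails. Plate dilutions on all eight members and identify the plaques by genome-specific PCR against uninfected lawn controls. If mixed, try separation on different hosts, then verify and retest before annotating.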